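What does a negative result mean if the assay lacks the context in which the factor acts? Today I read that deleting an adhesion protein may leave migration unchanged among sparse, freshly separated cells. The controls have no junctions holding them back, so they travel just as freely.

I also read about an antifungal that seems inert against Cryptococcus in air, but inhibits it at the body's carbon dioxide level, possibly through membrane changes. The mechanisms differ, yet both simplifications erase a real effect.

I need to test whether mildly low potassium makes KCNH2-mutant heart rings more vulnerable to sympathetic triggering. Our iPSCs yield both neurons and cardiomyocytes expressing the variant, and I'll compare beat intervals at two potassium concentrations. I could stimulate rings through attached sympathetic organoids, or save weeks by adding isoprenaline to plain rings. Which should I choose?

The quicker route discards part of the context, along with any effect that requires it. Active nerves are my junctions, or my carbon dioxide. Without them I might conclude that low potassium adds no sympathetic risk, having never applied the real trigger.

I can't predict the potassium effect, but KCNH2 variants can make sympathetic neurons fire excessively. Activating those neurons yields propranolol-resistant irregularity in tissue that isoprenaline makes more regular.

I'll therefore fuse variant organoids to the rings and wait six weeks, with all-control tissues alongside. At each potassium level I'll record a baseline, add 100 nM atropine and then 30 µM nicotine, and measure interbeat variability over the first 30 seconds.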